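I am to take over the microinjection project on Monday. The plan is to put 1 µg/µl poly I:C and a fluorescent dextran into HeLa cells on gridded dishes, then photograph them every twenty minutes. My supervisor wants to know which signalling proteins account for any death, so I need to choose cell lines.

PKR is my obvious candidate, but stopping there would miss TRIF. Full, rapid killing here requires this TLR3 adaptor too. Its signal hardly kills until PKR makes it lethal, at least partly through falling cFLIP, so I must test it with PKR on. I will compare coumermycin-activated gyrase B–PKR, poly I:C in the medium, and the combination. For injections, I expect partial rescue without TRIF and total rescue without both proteins. I will request parental cells, both single knockouts and the double, and follow each for 12 hours.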